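A costly alteration tends to become rarer as a population multiplies. One method for mapping where a bacterial protein binds DNA attaches an enzyme that leaves heritable mutations nearby. Longer treatment ought to give more marks, yet their frequency can peak and fall, probably because less damaged cells outbreed the marked ones. Any growth before measurement can thus dilute an effect.

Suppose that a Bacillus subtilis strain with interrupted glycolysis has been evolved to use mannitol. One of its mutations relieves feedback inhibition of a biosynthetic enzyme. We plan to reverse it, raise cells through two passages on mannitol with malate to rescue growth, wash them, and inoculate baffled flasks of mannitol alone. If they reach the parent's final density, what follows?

The two passages correspond to the prolonged treatment, and the reversion to the costly marks. Here the competitors would be new mutants that lose inhibition again and profit from the mannitol. Even a small minority could eventually fill the flask, so final density cannot show that the original mutation was dispensable. Shortening growth should help, but here the reward itself may also be removable.

Precultures containing the test substrate probably accumulate suppressors in the comparable E. coli enolase mutant, where exchanging glycerol for xylose prevents escape for over five days. For Bacillus, this remains a suspicion to test. Compare the planned medium with mannitol-free alternatives that support both strains and preserve the parent's phenotype, using about eight independent colonies each. Adopt the one giving least escape, and sequence the whole reverted gene in growing cultures, then the genome if it is unchanged. Infer dispensability only from uniform growth without new mutations.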